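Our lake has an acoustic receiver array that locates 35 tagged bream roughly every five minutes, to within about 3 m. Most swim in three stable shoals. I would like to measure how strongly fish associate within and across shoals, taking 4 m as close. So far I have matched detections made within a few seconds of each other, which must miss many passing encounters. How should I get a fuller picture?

Most people would smooth each fish's track and count close approaches, expecting only to add encounters. That does uncover rare links across shoals. However, your positioning error resembles your threshold, and separately fitted tracks can pull shoal-mates apart, erasing more contacts than they add.

Fit a continuous-time model per fish, predict every 30 seconds on one clock, and flag separations within 4 m. Collapse these to five-minute windows. Even if one close step qualifies a window, contacts can vanish, because successive predictions share much the same displacement.

The essential check is to set each pair's rate beside its rate from matched detections, using windows covered by both. Tally pairs that appear, vanish, rise and fall, within and across shoals, and examine fitted distances at observed encounters. Where shoal-mates lose contacts, publish both rates.

Then vary the threshold and the fitted model. Without known paths you cannot say which rate is closer to the truth, so simulate shoaling fish, impose your detection schedule and error, and count missed and false encounters.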